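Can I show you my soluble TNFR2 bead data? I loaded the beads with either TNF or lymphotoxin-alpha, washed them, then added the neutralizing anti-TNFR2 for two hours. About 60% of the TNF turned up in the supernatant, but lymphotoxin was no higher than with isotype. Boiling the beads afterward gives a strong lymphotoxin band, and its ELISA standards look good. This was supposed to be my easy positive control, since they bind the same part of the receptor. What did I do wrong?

You probably did nothing wrong. A neutralizing antibody can release one ligand and leave another bound, even when their sites overlap. My best bet for why is that lymphotoxin leaves your beads more slowly than TNF, since a competitive antibody generally occupies receptor after the ligand lets go. TNF exchanges quickly on TNFR2, which makes it the better positive control.

I would consider these causes, in order:

1. Lymphotoxin is dissociating too slowly, helped by each trimer gripping several closely packed receptors. Use five to ten times less receptor per bead and sample at 2, 6 and 24 hours, at room temperature or 37°C, with matched isotype controls.
2. The antibody blocks TNF better than lymphotoxin, since their contacts overlap without being identical. Add antibody before ligand. If lymphotoxin still loads specifically, try a tenfold higher concentration or another clone.
3. Lymphotoxin is stuck nonspecifically or aggregated, which would also give a strong band after boiling. Load beads lacking receptor. If they retain it, spin the stock, block with 1% BSA, and include 0.05% Tween 20.
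4. Some is released but lost to the tube or missed by the ELISA, which good standards in kit diluent don't exclude. Spike a known amount into your antibody-containing supernatant and incubate it for two hours. If recovery is poor, use low-binding tubes, carrier protein and matrix-matched standards.

The quickest way to separate these is one experiment with antibody-first beads, receptor-free beads and the spike control, alongside an overnight release. If antibody prevents loading, bare beads are clean and the spike recovers, the antibody is failing to displace bound lymphotoxin, probably because dissociation is slow.

Blot equal fractions of input, supernatant and boiled beads, because a strong band alone doesn't tell you what proportion stayed bound. Include an antibody-treated lane without ligand, since light chain runs near 25 kDa and can pass for glycosylated lymphotoxin.

If it still won't come off, use prevention of binding as your lymphotoxin control. That only validates blocking, so unchanged free lymphotoxin in antibody-treated samples won't mean that none was bound. To find out, use a clone that does displace it or measure the complexes directly. To simply recover it, try brief glycine elution at pH 2.5 with immediate neutralization, treating the standards identically.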